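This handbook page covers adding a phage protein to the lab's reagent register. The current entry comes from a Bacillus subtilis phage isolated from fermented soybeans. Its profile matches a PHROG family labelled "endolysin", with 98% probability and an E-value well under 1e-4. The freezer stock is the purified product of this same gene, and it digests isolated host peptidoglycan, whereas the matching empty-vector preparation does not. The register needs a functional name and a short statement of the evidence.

1. Check that the search passes the usual thresholds of 80% probability and an E-value no higher than 1e-4. It does, which places the protein in the family.
2. Ask whether the function rests on the family's name alone. When it does, a naming error can pass unnoticed behind an excellent score. That is why an apparent second small terminase, such as phrog_800 in Kuttervirus, should be renamed when its structure and neighbors both indicate a nucleotide metabolism enzyme.
3. Note the direct evidence for this entry. The purified protein breaks down peptidoglycan, which is the activity its label predicts. That observation owes nothing to the database, so there is no reason to seek a replacement name through structure searches or gene order.
4. Register the protein as an endolysin. Cite the assay record along with the family number and release, so that users can see where the name came from.
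5. Limit the description to peptidoglycan degradation, because this assay does not identify which bond is cut. The entry is then ready for use.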